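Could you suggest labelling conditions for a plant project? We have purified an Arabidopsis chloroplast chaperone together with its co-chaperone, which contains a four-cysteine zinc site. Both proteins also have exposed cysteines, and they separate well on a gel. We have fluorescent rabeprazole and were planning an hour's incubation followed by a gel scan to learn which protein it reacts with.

Cysteines bound to zinc largely resist N-ethylmaleimide (NEM) but still capture this probe. Exposed thiols, left uncapped for an hour, can strip its disulfide-linked label or carry it to the other protein, so block them first. Give the complex 20 mM fresh NEM for 10 minutes at room temperature, without reductants or chelators. With NEM still present, add probe to 1 µM for only 2.5 minutes, then run a non-reducing gel. Protection is incomplete and the benefit is not widely tested, so check 0, 1, 10 and 50 mM NEM for the lowest selective dose.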